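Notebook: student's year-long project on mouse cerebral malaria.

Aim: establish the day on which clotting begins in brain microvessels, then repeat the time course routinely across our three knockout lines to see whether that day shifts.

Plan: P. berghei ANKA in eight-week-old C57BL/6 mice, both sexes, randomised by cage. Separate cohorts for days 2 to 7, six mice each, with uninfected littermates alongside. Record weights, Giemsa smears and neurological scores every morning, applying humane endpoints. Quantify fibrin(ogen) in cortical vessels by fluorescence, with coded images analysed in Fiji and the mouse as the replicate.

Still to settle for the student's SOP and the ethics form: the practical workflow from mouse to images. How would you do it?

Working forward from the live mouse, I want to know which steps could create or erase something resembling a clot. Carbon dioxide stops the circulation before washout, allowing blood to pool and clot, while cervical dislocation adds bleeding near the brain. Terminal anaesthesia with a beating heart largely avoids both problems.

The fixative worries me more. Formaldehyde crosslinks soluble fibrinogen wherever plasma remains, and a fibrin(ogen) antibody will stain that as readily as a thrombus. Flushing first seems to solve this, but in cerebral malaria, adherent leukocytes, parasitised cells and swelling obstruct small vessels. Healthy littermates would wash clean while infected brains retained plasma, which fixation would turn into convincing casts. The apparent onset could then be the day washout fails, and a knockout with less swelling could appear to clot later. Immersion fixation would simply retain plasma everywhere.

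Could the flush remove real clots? Even a gentle flush carries away whatever is not attached, and the earliest coagula are probably the least attached. Those are exactly what this project has to date. Sections could stay negative until clots lodge firmly, making onset look late, and a knockout that changes anchoring could seem to change clotting. No antibody can detect material already washed out. I would rather look while the circulation is intact, when aggregates should stand out against dim flowing fibrinogen and neither fixed plasma casts nor post-mortem clots can arise.

I would make intravital imaging the onset readout in both the SOP and the ethics form. The student gives fluorescent fibrinogen intravenously, labels plasma with Evans blue and avoids heparin. Under terminal anaesthesia, they thin the skull with cooling and collect two-photon stacks at four to six cortical sites, with time series of 15 minutes or more. Moving coagula and stationary occlusions are counted separately against uninfected littermates each day. Only afterwards would I perfuse and section, to measure established deposits.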